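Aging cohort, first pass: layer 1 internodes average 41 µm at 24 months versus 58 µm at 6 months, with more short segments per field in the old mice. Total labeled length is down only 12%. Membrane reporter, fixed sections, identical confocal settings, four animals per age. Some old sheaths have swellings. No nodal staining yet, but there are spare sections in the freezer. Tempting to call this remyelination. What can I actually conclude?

You can conclude that labeled segments measure about 29% shorter in your old mice, provided the difference holds across animal means (n = 4 per age). Remyelination is plausible, but unproven. If both measurements cover the same segments, they imply roughly 24% more segments, which could arise in several ways:

- Lost sheaths may have been replaced by shorter ones, which is remyelination.
- Short sheaths may have been added to bare axon, since layer 1 keeps gaining myelin well past six months.
- Existing sheaths may have fragmented or become patchily labeled. The swellings make degeneration a serious contender.
- Some breaks may only be apparent. Sheaths that lose their axons can become bright pieces joined by dim membrane that confocal can miss, inflating counts and reducing measured length despite identical settings.

I would stain the spare sections for Caspr, Nav1.6 and MBP. True short internodes should have Caspr at both ends, fragments will tend to lack it at one or both, and MBP continuing across a reporter gap suggests patchy labeling or dim membrane. Short, complete internodes between long neighbors on the same axon would favor remyelination.

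Whether fixed, aged tissue has these dim connections is uncertain, so reimage some gaps with more power and averaging, and by two-photon if available.

Remeasure blind to age, count connected pieces as one sheath, exclude segments cut by section or field edges, and compare each animal's length distribution. Demonstrating replacement would take longitudinal imaging, although fate mapping with Pdgfra-CreER could show whether the short sheaths come from new cells.

For now, you could write, "By confocal imaging, aged mice had shorter labeled myelin segments, some with swellings, and modestly lower total detectable length."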